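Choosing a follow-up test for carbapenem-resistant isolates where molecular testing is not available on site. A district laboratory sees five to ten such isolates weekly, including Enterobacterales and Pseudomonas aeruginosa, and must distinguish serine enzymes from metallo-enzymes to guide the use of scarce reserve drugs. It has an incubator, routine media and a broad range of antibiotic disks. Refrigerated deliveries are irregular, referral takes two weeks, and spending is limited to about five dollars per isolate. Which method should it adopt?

I would adopt the modified carbapenem inactivation method (mCIM) with its EDTA partner (eCIM). It fits the budget, and EDTA keeps at room temperature.

- Suspend a 1 µL loopful of Enterobacterales in each of two 2 mL tubes of tryptic soy broth, one containing 20 µL of 0.5 M EDTA, pH 8.
- Add a 10 µg meropenem disk to each and incubate for four hours at 35°C.
- Transfer the disks to Mueller-Hinton agar freshly swabbed with 0.5 McFarland E. coli ATCC 25922 and incubate for 18 to 24 hours.
- Read mCIM zones of 6 to 15 mm as positive, clear zones of at least 19 mm as negative, and 16 to 18 mm as indeterminate (positive with pinpoint colonies).
- In positives, an increase of at least 5 mm with EDTA indicates a metallo-enzyme. Less suggests a serine enzyme.

For Pseudomonas, run mCIM with a 10 µL loopful. Because eCIM is standardised only for Enterobacterales, test positives using imipenem disks with and without 750 µg EDTA, treating a gain of at least 7 mm as a presumptive metallo-enzyme.

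A serine enzyme can mask an accompanying NDM, so also test ceftazidime-avibactam directly and refer discrepancies. Susceptibility does not exclude a metallo-enzyme, as standard media may hold too little zinc for some producers to show resistance. If the EDTA test is positive, tell the treating team that a susceptible result is unreliable.

Include KPC, NDM and negative controls, and freeze spare disks with desiccant. Lateral flow tests are better for urgent cases if funds allow, especially before starting ceftazidime-avibactam.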